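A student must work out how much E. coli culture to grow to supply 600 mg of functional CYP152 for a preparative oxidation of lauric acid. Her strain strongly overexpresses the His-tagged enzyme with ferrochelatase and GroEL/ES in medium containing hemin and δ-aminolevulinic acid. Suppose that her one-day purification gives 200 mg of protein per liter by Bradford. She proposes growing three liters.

**1. Will three liters meet her target?**

It probably will not. Bradford includes molecules without heme, and these can make up about half of the enzyme even under her growth conditions. She might obtain only 300 mg of holoenzyme.

**2. What should she change before growing more cells?**

She should let the empty enzyme take up hemin before purification. After clearing the lysate and removing nucleic acids with 0.1% (v/v) polyethylenimine, she adds 0.02 mg hemin for every mg of total protein and waits 16 hours. For 150 mL at 24 mg/mL, that means 72 mg. She then centrifuges, runs Ni-NTA and desalts. About three molecules in four should now carry heme.

**3. What volume should she budget, and how can she confirm it?**

A roughly 1.5-fold gain would give 150 mg of holoenzyme per liter, so she needs about four liters plus a margin. The gain is not established for every CYP152, and bound heme does not guarantee function. She should first split a small lysate and check heme per enzyme and total activity with and without treatment.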